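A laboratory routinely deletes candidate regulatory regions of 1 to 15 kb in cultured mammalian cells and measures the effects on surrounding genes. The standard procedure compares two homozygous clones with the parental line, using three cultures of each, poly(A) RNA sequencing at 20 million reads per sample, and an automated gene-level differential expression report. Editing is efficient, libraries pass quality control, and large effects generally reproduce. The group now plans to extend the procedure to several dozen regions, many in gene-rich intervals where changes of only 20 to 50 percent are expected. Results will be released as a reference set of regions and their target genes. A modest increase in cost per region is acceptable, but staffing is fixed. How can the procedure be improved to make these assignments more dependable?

Put the extra money into independent clones, because clonal variation can easily reach 20 to 50 percent and replicate cultures don't measure it. Replace the nine libraries with about twelve: six deletion clones and six mock-edited clones, one culture each, using two guide pairs. Share controls within batches and analyze clones as the replicates. If cloning exceeds staff capacity, use independently edited pools with measured, high deletion frequencies.

Use stranded libraries and add an automated, strand-specific coverage and splice junction plot through both flanking genes in deletions and controls. Deletions that remove polyadenylation signals or splice sites can create readthrough or fusion transcripts, which gene-level counts misreport as regulation. These can start at unannotated promoters on either strand and reach even divergent neighbors. Check copy number and inversions during genotyping too.

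Pilot this on a few known regions to establish power. Release effect sizes with confidence intervals, label underpowered negatives, and confirm borderline assignments by CRISPRi. Where a new transcript reaches the gene, mark the assignment unresolved.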